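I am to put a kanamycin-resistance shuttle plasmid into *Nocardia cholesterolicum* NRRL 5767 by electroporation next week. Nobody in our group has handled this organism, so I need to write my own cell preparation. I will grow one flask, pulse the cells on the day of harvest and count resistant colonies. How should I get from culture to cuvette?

Most people would begin by chilling every wash. With this strain, though, ice-cold preparations yield very few transformants, and fresh cells washed at room temperature yield many more. The two haven't been run side by side, so temperature may not deserve all the credit. Room-temperature cells also clump less in practice, but nobody has tested whether that explains the yield. I'll wash three times in deionized water and once in 10% glycerol, all at room temperature, then ice the final suspension and pulse at once. Confirmed transformants will be my measure of success.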